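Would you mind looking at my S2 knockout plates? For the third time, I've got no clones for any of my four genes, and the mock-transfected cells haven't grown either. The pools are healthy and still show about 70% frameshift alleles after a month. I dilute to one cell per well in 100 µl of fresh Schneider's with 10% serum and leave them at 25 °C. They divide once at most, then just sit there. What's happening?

Your cells are almost certainly failing because they are alone. S2 cells depend on factors secreted by their neighbours and rarely grow singly in fresh medium. The mock failure points to the cloning step, and 70% frameshifts after a month suggests the knockouts are tolerated, so keep your pools and freeze some now.

These are the fixes, in the order I'd try them:

- Use conditioned medium. Collect it from healthy, late log cultures after two or three days, spin it and pass it through a 0.22 µm filter so that no wild-type cells carry over. Mix it 1:1 with fresh medium, keeping heat-inactivated serum at 10 to 15%.
- Add feeders if recovery stays poor. Irradiated S2 cells supply the missing factors continuously. Include feeder-only wells to confirm that they cannot regrow.
- Limit evaporation, since 100 µl concentrates considerably over weeks at 25 °C. Use 150 to 200 µl, fill the outer wells with sterile water and keep the plates in a humid box.

Before committing all four pools, plate mock cells at 1, 3, 10, 30 and 100 per well in fresh and conditioned medium. Growth only at higher densities confirms the diagnosis, and the comparison shows how many plates you need. Expect modest recovery even with conditioning, and allow three to four weeks. Expand through 48-well and 24-well plates, because abrupt dilution can stall a good clone.

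If single cells still refuse, clone in soft agar with feeders, or grow small pools at the lowest density that works and subclone the most heavily edited.

Plan to genotype a few dozen clones per gene. S2 cells are roughly tetraploid, so 70% frameshifts would give only about a quarter complete nulls if four copies were edited independently. Amplicon sequencing will reveal remaining wild-type or in-frame alleles more reliably than a mixed Sanger trace.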